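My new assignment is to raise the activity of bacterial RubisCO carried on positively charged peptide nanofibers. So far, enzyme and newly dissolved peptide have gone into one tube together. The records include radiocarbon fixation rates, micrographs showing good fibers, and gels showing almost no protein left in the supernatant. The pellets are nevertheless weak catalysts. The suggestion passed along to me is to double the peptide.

Capture is already nearly complete, and extra peptide could worsen matters: unassembled molecules can inhibit an enzyme that tolerates finished fibers. Comparing fresh peptide and isolated fibers at matched concentrations against a buffer control will tell me whether that applies.

My plan is to grow enzyme-free fibers at 2.5–5 mM, with brief sonication and three days at room temperature. I will sediment them (400,000 g, one hour, 4 °C), discard the liquid with its leftover monomer, and resuspend in clean buffer. RubisCO goes in last, binding for 16–20 hours at 4 °C before I collect the fibers.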